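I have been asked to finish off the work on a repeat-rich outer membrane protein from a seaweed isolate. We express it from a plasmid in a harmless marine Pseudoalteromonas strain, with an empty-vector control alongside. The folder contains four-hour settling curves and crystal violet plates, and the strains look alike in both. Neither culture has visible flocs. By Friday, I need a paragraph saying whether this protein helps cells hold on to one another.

I can't write "no effect" yet. Settling needs suspended cells to meet and stick, and crystal violet needs surface attachment. Both can miss a protein that holds cells once they are packed.

I'll spin 5 mL of each strain at OD600 0.5 (3,200 × g, five minutes), leaving the supernatant on and the pellet intact, since resuspending erases the signal. Then I'll roll the tubes at 33 rpm and follow OD600 at the top for two hours, in three independent experiments. A slower rise than the control's would suggest stronger cohesion.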